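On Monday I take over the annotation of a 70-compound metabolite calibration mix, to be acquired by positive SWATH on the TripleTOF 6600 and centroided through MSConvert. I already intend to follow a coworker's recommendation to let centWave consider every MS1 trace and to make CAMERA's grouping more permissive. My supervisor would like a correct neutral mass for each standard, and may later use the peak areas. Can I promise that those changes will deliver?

I can promise a large improvement, but not all 70. The default prefilter would leave me most [M+H]+ peaks and few of the adducts and fragments needed to interpret them. Removing it lifts the fraction of standards with a companion from roughly half to roughly nine-tenths. That gain is established for this instrument and sample type, so I'll use `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01)`.

Even then, CAMERA gets about one standard in five wrong or leaves it blank, which would be around 14 of mine. A lower `groupCorr` cutoff annotates more compounds, though I can't quote a best value or its cost in bad merges. Nor can I vouch for the areas, because the consequences for precision and false discoveries are unproven.

I'll tell my supervisor to expect about four-fifths automatically. I'll go ahead with both changes, check that each standard keeps its companions, save lone ions as tentative [M+H]+, and work through the remainder with mzAdan on retention-time groups.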